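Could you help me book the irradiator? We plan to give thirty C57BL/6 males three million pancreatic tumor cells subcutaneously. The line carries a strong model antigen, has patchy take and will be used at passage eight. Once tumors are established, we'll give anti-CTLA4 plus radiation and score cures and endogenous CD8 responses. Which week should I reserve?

Your date depends on a response that you need late but that starts working against you immediately. Such a response can erase its target before an experiment begins. Pausing it protects the target, although anything it normally sets up during those first days may be lost.

In your mice, early CD8 attack may delay some grafts and clear others, so any booking risks catching too few tumors. Yet suppressing that attack could make a good therapy look ineffective.

Reserve the week beginning day 21, with a fallback, and inject 200 µg of depleting anti-CD8 intraperitoneally just once, at implantation. That can give every mouse a tumor. Around three weeks later, CD8 cells are back and plentiful in tumors, with exhaustion markers that probably reflect continuing antigen exposure. Bleed weekly and postpone, within humane endpoints, if recovery lags.

Also book slots for undepleted mice given the same therapy, implanting extras to cover rejection. Briefly blocking the implantation response can prevent cures by your combination even when blood counts recover. Starting it three weeks after anti-CD8 is untested, so compare cures between the groups and stain their tumor-specific CD8 cells for the residency marker CD103.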